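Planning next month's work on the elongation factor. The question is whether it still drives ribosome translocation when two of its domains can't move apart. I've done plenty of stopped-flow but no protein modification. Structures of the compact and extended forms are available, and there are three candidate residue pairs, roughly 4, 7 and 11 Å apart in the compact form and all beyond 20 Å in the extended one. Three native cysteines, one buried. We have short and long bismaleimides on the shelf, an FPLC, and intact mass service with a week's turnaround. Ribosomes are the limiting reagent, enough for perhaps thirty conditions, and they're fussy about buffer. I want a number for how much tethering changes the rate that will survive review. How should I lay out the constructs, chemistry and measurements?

I'd lead with the 7 Å pair and short bismaleimide, keeping the 11 Å pair with the long one as independent confirmation. The 4 Å pair suits a disulfide, giving you a fallback, but expect it to lock even untreated, which would hide the effect of tethering. Keeping it open may take 50 mM DTT or more, so titrate without ribosomes and check the redox state. Since your ribosomes are fussy, use a single-cysteine mutant or fully reduced, capped protein as its unlocked control.

- Replace the two exposed cysteines with serine or alanine, keeping the buried one if it proves unreactive. Make the pairs and your lead pair's single mutants in that background.
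- Reduce, desalt into HEPES/KCl at pH 7, and immediately react 5 to 10 µM protein with 1 to 2 equivalents of linker for 30 minutes. Quench with DTT. Prepare mock-treated and NEM-capped controls alongside.
- Gel filter everything into ribosome buffer, removing dimers and reagents.
- Aim for over 90% tethering, measured by gel shift or a validated thiol assay. Submit intact mass early to detect doubly capped protein, before spending ribosomes.
- Spend about six conditions on wild type and background, twelve on mock, capped and tethered protein at four concentrations, and six on the second pair. Keep six for independent preparations.

Measure single-turnover translocation and report the tethered to capped rate ratio at saturation, with a confidence interval. The main trap is residual untethered factor, which can mimic slow tethered activity. Add a known amount of untethered protein to test this, and report a limit if contamination could explain the remaining rate.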